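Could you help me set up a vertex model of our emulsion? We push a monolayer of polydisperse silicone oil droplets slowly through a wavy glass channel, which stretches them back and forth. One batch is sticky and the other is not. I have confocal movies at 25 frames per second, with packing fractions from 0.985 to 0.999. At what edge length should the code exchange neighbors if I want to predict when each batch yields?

Start by assuming that a contact collapses while its flat part is still about one junction width long, in both batches. The classical rule waits for the watery junctions to touch, at center separation ℓ = α√((1−φ)/ρ), where φ is packing fraction, ρ is droplets per area and α ≈ 2.0. But contacts can vanish abruptly even under slow shear without adhesion. That cutoff may be about half what you need, making the model yield too late.

Calibrate it as follows.

1. Most importantly, follow many exchanges, recording flat length, junction width and junction center separation. Take the onset of rapid collapse as the threshold. Repeat with faster imaging and different flow rates, since a last frame gives only a rough length.
2. Measure φ at the droplet equators in every movie. Packing can affect yielding more than adhesion, and mixtures with strong adhesion differences can compact over cycles.
3. Triangulate the centers. Assign each triangle a tensor Q along its long axis, with magnitude ln(aspect ratio)/2, and average by area.
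4. Calculate the reversible fraction f = (dQxx/dt)/Vxx, where Vxx is the pure shear rate and the derivative follows the flow. Time-average numerator and denominator before dividing.
5. Set q = sign(Vxx)Qxx and fit f = 1 − 0.5 exp[(q−Q*)/λ] for yield elongation Q* and width λ. Confirm that integrating dQxx/dt = fVxx recovers the measured shapes.
6. Run quasistatic simulations at several cutoffs, matching your polydispersity and strain amplitude. Choose α to reproduce the measured Q*(φ), and compare with step 1.

Polydisperse vertex models become unreliable above ℓ√ρ ≈ 0.3. With a trial α of 4.4, that means relying on images below φ ≈ 0.995. Skip the yielding analysis wherever shear outpaces droplet relaxation. The evidence comes from one emulsion system, the mechanism is unknown and α depends on the model, so let your own calibration decide.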